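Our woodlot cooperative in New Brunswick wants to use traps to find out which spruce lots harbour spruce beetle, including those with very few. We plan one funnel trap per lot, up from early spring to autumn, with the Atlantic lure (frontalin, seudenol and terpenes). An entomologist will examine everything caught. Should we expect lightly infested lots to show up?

Best answer: People usually worry about confusing similar beetles, but your entomologist covers that.

My concern is that you'll read meaning into an empty trap baited with a standard formula. Insects of the same species don't emit the same mixture everywhere, and a formula that is off for your area may lose many potential visitors. With sparse populations, that can turn a few into none.

The Atlantic lure performs poorly in New Brunswick even in obviously infested stands, probably because it doesn't mirror the local pheromone. I'd suspect that some lightly infested lots will score zero and be declared clear.

Ask for MCOL, seudenol and spruce terpenes without frontalin, a blend drawn from what eastern beetles produce. It catches about four to eleven times as many where beetles are plentiful. The evidence is sparse and doesn't establish detection at low density, so in several lots hang both lures, at least 15 m apart and with the same terpenes. See whether the frontalin-free blend finds beetles that the standard one misses before trusting any zeros.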